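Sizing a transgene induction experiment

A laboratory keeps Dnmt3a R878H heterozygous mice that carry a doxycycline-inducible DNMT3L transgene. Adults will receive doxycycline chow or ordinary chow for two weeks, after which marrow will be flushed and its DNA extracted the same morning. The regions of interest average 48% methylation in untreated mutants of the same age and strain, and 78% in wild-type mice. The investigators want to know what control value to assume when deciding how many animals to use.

Set the expected control at the untreated mutant value of 48%. This leaves a gap of 30 percentage points for the transgene to close.

A higher starting assumption would be needed if the progenitors were to be expanded in cytokines for two weeks. Under those conditions, cells with residual DNMT3A activity partly remethylate without treatment, apparently because culture sustains the enzyme's expression. Here the marrow passes straight from the animal to DNA extraction, so the control is the same kind of material that supplied the baseline.

The ordinary calculation therefore applies. Choose the smallest worthwhile increase, d, and take the standard deviation between animals, s, from existing data. For 80% power at a two-sided 5% significance level, each group needs roughly 16s²/d² mice. Confirm small answers with a calculation based on the t distribution.

Randomise littermates to the two diets and score identical regions in all of them. Express the result as the difference between diet groups divided by the gap between wild type and the measured control.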